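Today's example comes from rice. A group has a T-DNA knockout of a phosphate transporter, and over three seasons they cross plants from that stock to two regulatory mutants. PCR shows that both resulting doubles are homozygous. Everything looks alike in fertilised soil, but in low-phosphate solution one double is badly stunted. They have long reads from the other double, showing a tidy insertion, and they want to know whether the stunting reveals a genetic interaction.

Ask yourselves which plants those reads describe. PCR establishes that the insertion is present and the intact allele is gone. A stock can pass that test while holding versions with and without a large adjacent duplication, and each cross can fix a different one. Rich soil may hide the consequences.

So trace each founder, and get long reads from the single mutant and both doubles, using the generation you phenotyped. Assemble the locus separately for each. A duplication can be longer than your reads, so also divide windowed depth by the genome-wide median for several hundred kilobases on each side. About 1 is normal, 1.5 indicates a heterozygous duplication, and 2 a homozygous one. Split reads give you breakpoints and orientation.

If a variant appears, test whether stunting cosegregates with it. Score the parental stock plant by plant in low phosphate, and rebuild the stunted double with an independent transporter allele.

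The evidence for this problem comes from one Arabidopsis locus, so I cannot give you odds for rice. You find out by examining every line.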